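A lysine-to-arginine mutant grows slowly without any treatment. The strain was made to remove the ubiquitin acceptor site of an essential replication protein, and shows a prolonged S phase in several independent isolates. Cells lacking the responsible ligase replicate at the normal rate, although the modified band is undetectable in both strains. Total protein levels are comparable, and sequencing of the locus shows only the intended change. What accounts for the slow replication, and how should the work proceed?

The likeliest explanation is that the substitution impairs the protein independently of ubiquitination. The ligase deletion also removes the detectable modification yet replicates normally, so loss of that modification is unlikely to cause the delay. Arginine preserves charge but differs in size and hydrogen bonding, and could disturb a contact with DNA or a partner. Independent isolates, a clean sequence and normal protein levels argue against secondary mutations or instability. In fission yeast, for example, pcn1-K164R probably slows bulk replication because the PCNA itself is partly defective. This may not hold in every background, so if that is your allele, check it against deletions of the ubiquitin ligase Rad18 (Rhp18) and the SUMO ligase Pli1.

Two alternatives deserve testing. The lysine may receive another modification, such as SUMO or acetylation, as at PCNA K164, which accepts both ubiquitin and SUMO. Alternatively, a second ligase may supply enough ubiquitination to function while escaping detection. If construction left a tag or marker, a matched strain retaining the lysine is also needed, because every isolate would share that defect.

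The quickest informative experiment is to compare wild type, both single mutants and the double mutant by flow cytometry, sampling every 10 minutes after synchronous release. A double mutant resembling the point mutant confirms that the defect is independent of the ligase. Rescue would instead suggest that the ligase acts harmfully on the mutant, perhaps at another lysine.

In parallel, make alanine and glutamine substitutions. Normal replication with either would show that modification of the site is dispensable for bulk replication, implicate arginine itself and provide a cleaner allele, although rescue by glutamine alone could reflect acetyl mimicry. If all substitutions are slow, either the lysine itself or another modification matters. Purify the protein from S-phase cells under denaturing conditions, with N-ethylmaleimide to preserve conjugates, and examine it by immunoblotting and mass spectrometry, including the ligase deletion. If nothing appears, compare chromatin loading, partner binding and the activity of unmodified recombinant proteins.

Meanwhile, use the ligase deletion to study this ubiquitination, allowing for its other substrates, and avoid citing the slow S phase as evidence that ubiquitination promotes replication. Credit a phenotype to ubiquitination only if both single mutants share it and the double is no worse. Bulk assays can miss subtler defects, so for PCNA, also check the deletion for delayed late-replicating regions and single-stranded gaps.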